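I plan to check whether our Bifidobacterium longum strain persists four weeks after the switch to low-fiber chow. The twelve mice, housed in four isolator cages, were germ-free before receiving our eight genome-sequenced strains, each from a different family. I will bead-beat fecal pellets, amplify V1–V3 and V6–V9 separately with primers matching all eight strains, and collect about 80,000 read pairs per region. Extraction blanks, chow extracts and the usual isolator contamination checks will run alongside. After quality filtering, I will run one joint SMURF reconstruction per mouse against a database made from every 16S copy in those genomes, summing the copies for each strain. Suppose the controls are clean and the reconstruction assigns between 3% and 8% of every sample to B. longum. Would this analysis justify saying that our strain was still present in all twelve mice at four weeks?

A reconstruction can only assign reads to sequences in its database, so an unlisted relative could be reported as your strain. In conventional mice that would be a serious objection. Yours began germ-free, received eight known strains and lived in isolators whose contamination checks are clean. A second Bifidobacterium would have had to enter unnoticed and stand in for yours, which is remote. The strain identification comes from that history, even though 16S alone could not supply it.

Could one of the other seven be mistaken for it? They belong to different families, so two long variable regions offer many distinguishing positions, far more than ordinary sequencing errors would erase. You have also included every 16S copy, leaving no divergent copy to be forced onto the wrong genome. At your depth, 3% corresponds to roughly 2,400 read pairs per region before filtering. Chimeras or misassigned indexes are very unlikely to supply that many, particularly when no mouse sample exceeds 8% and the blanks are clean.

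The diet could make the percentages misleading in another way. Removing fiber may deprive B. longum of food while hurting its neighbors even more, so its share could hold steady as its numbers fall. Lysis efficiency and amplification bias also affect that share. These would matter if you claimed that the strain thrived, but none can produce its sequences when it is absent.

DNA does not itself prove life, but mouse gut contents turn over in hours, so the original inoculum could not sustain this signal for four weeks without growing. Your chow extracts exclude a continuing supply in the food. Cagemates do eat one another's feces, which may help maintain the strain, but passive transit is a poor explanation for comparable levels in every animal across four cages, and your claim does not require independent colonization.

So yes, you can say with high confidence that your strain was still present in all twelve mice at four weeks. The analysis needs no additions.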